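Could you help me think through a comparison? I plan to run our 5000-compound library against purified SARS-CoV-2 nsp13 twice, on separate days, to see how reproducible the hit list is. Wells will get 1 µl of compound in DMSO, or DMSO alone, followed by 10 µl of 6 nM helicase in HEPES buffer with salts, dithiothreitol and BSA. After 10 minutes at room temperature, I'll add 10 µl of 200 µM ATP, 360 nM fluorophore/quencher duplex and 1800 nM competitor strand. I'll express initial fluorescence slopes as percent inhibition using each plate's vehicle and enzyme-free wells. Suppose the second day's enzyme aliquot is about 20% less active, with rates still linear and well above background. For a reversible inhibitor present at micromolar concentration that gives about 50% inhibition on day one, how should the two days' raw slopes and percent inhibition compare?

The fluorescence slope reports how quickly fluorophore and quencher are separated, with the competitor strand preventing reannealing. After mixing, each 21 µl well contains about 2.9 nM helicase, 95 µM ATP and 170 nM duplex. With substrate in large excess and rates linear, the slope above background should be proportional to active enzyme.

Without any unwinding by helicase, spontaneous strand exchange or instrument drift could still produce a small slope. That contribution would not fall with enzyme activity, but each plate's enzyme-free wells subtract it, and the signal is well above background. Losing a fifth of the assay window therefore adds only a little relative noise.

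A compound could also quench the fluorophore and mimic inhibition without touching the helicase. Steady compound fluorescence mostly shifts the intercept, whereas quenching scales the slope. Such a false hit would reproduce on both days, so it matters for later validation, such as adding compound to already unwound product, but does not disturb this comparison.

Less enzyme could raise fractional inhibition if binding appreciably depleted the free inhibitor. That requires comparable enzyme and inhibitor concentrations. Here micromolar compound exceeds enzyme by hundreds of times or more, so free inhibitor and fractional occupancy are essentially unchanged.

Day two's background-corrected slopes should thus be about 20% lower in both vehicle and inhibitor wells, while inhibition stays at about 50%. For illustration, corrected vehicle and inhibitor slopes of 100 and 50 on day one become 80 and 40 on day two. Raw slopes will fall by slightly less than 20% if there is a positive background slope. The planned per-plate normalisation cancels the aliquot difference, although compounds close to the hit cutoff may still cross it through ordinary scatter.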